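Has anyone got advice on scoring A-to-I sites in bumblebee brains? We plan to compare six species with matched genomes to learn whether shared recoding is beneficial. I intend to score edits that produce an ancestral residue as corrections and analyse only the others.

Analyse both kinds, since ancestry demonstrates only earlier tolerance of G. Try calculating the fewest sites that must favour G if editability gives nothing, then see whether the implied substitutions happened, using close and distant background rates. Squid and cuttlefish can fall short, more plausibly through valuable editability than through local sequence constraint, but bees need testing themselves. Even cephalopod labs split over whether recoding or synonymous edited sites become G more often, so first make that comparison while varying species and ancestral editing calls. Claim a collective benefit only from a deficit that holds throughout.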